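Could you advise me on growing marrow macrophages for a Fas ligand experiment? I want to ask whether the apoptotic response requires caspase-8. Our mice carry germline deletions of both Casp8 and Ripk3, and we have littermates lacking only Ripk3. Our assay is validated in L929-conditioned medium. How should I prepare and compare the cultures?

Use your normal preparation. Trouble can arise when Cre deletes caspase-8 during culture, because cells that escape deletion can take over. Results there differ between labs and need a local check. Your cells all lack the gene from the start, so none can escape. Germline loss is embryonic lethal without a rescuing background, so keep the Ripk3 deletion.

Grow both genotypes together for a week, confirm caspase-8 loss by immunoblot, and plate equal viable numbers. Go ahead in L929 medium, using the littermates lacking only Ripk3 as your controls.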